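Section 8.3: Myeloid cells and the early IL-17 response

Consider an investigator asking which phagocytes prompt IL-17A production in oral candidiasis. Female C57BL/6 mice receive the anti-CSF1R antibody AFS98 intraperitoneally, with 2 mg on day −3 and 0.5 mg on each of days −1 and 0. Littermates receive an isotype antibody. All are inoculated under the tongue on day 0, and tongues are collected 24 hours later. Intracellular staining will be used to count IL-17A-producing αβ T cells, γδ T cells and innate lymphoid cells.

The telling detail is that the organ is the tongue and the blockade lasts only four days. Although anti-CSF1R clears macrophages from many organs, here it mainly removes Langerin⁺ dendritic cells (DCs). Langerin⁻ CD11c⁺MHCII⁺ phagocytes, mostly macrophages and monocyte-derived cells, persist at about control numbers, and monocytes and neutrophils are still recruited. Calling these mice macrophage-depleted would assign the phenotype to the wrong cell.

Establish what was removed as follows.

1. Cut away the muscle and mince the remaining tissue. Incubate with trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I at 37°C for 45 minutes, since routine digests can leave intraepithelial cells behind. Filter and stain without a gradient.
2. Select live CD45⁺CD11c⁺MHCII⁺ events and plot Langerin against CD11b to obtain four subsets. For live sorting, substitute EpCAM for Langerin.
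3. Avoid assigning lineage by CD64. It is abundant on tongue Langerin⁺ cells, which express the DC factor Zbtb46. Both Langerin⁻ subsets lack Zbtb46, although the CD11b-low one remains unclassified because it combines high F4/80 with Batf3 dependence.
4. Distinguish incoming monocytes by Ly6C and CCR2. They join the CD11b-high Langerin⁻ subset and can conceal a decline in residents.
5. Calculate absolute numbers with beads and compare the two infected groups, because infection alone reduces Langerin⁺ cells and increases Langerin⁻ cells. Include treated and untreated uninfected mice to assess residents directly.
6. Accept the treatment as effective when Langerin⁺ cells are largely gone, preferably also in stained epithelial sheets.

Expect fewer IL-17A producers in all three lymphocyte populations. The likeliest reason is the loss of IL-1β, IL-6 and IL-23 from Langerin⁺ DCs, though surviving cells may also function differently.

This depletion pattern has a narrow evidence base. Partial Langerin⁻ losses remain possible, and macrophages outside the gate are unassessed. Repeat the counts whenever the duration, tissue or infection status changes.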